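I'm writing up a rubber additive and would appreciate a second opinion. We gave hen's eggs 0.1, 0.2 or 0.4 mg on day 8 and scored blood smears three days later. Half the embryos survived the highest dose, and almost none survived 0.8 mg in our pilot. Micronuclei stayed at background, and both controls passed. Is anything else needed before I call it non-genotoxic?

Yes, you need a day-9 experiment. With deaths capping you below 1 mg/egg, the additive may never have reached a dose that produces micronuclei. Embryos one day older sometimes withstand two to ten times as much.

Run a new pilot on day 9, reaching past 4 mg/egg if it dissolves. Then test three or more levels, plus controls, up to the highest that keeps 40% alive. Give a single application, since spreading it over several days has no proven benefit, and keep your day-11 harvest. Experience with this is limited, so check the gain against your original survival figures.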